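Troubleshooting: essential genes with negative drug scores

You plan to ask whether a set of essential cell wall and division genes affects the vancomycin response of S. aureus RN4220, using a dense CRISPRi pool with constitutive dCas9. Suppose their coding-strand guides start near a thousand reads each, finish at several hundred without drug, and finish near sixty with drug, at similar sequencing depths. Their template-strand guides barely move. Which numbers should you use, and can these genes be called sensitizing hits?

Guides that target the coding strand repress strongly, whereas those that target the template strand repress only mildly. Strong repression becomes an obstacle when it removes a strain from both arms of a screen, as happens for many ribosomal genes in this system. When coding-strand guides fall below 10 reads at both endpoints, template-strand guides are scored separately to recover the gene.

Your coding-strand guides would have hundreds of reads without drug and dozens with it. Both endpoints are measurable, as is the case for many essential cell wall and division genes, so the ordinary analysis applies.

1. Normalize the initial, untreated and treated counts for sequencing depth, so that the samples can be compared.
2. For each coding-strand guide, calculate log2(treated/untreated). Use the untreated endpoint as the denominator, because the fall from the initial sample includes the cost of the knockdown itself.
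3. Calculate the same quantity for intergenic guides and subtract their median from every score. Their spread supplies the null.
4. Take the median across each gene's coding-strand guides, and look for the usual agreement among guides and replicates.
5. Test the gene scores against the null, with your normal correction for multiple testing.
6. Leave the template-strand guides out of these scores. They may repress too little to produce a phenotype, so their flat response doesn't contradict the strong guides, and averaging them in would dilute a well-measured effect.
7. Name the antibiotic when stating the result, since the direction of a shift belongs to the particular gene and drug.

A fall from several hundred reads to about sixty is a severalfold loss under treatment, on top of the cost of repression alone. Keep the coding-strand scores, and report the genes that clear your usual threshold as knockdowns that sensitize cells to vancomycin in the screen.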